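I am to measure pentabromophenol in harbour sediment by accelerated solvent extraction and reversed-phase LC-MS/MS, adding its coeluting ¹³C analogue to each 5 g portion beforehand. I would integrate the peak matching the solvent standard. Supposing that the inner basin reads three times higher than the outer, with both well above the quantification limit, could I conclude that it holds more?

Ion suppression is the obvious worry, but the coeluting label suffers it equally.

More interesting is that I would heat a compound and then count only its original form. Harsh preparation can reshuffle a molecule, leaving some of it uncounted under another identity. This extraction does enhance conversion of 6'-OH-BDE 100 and its label into an earlier-eluting isomer, so for that analyte I would find both peaks in the labeled channel and sum them in each channel.

That problem needs another arrangement to be available, however. My compound has one ring carrying one hydroxyl and five bromines, and swapping their positions gives the same molecule. Losing bromine would be an ordinary loss, which the label tracks.

I will integrate the single matching peak in each channel and take the usual ratio. A threefold difference beyond replicate scatter would mean that the inner basin's sediment holds more.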